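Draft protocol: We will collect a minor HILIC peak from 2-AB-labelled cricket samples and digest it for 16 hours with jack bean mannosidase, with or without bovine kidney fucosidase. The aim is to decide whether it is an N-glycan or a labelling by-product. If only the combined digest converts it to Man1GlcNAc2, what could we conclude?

Comments: This relies on a tissue-derived reagent, and those can do more than their names promise. Trace glucosaminidase in kidney fucosidase probably strips terminal GlcNAc during long digests, allowing mannosidase to consume glycans that never had fucose. A claim of fucosylation would thus need a separate glucosaminidase digest and a mass.

That side reaction may well occur here, but you are asking only whether the peak is an N-glycan. Either route ends at the same core, which a dye by-product cannot yield. Go ahead as drafted.

1. Run both digests beside undigested material.
2. Look for Man1GlcNAc2 near 2.6 glucose units.
3. If it replaces the peak, record an N-glycan.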